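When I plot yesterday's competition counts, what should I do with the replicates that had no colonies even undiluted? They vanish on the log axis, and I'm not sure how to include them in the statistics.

Keep them, and plot them at the limit of detection as open symbols, with a dashed line marking that limit. They mean "below detection" and may be your strongest killing, so dropping them would bias survival upwards.

The limit is one colony divided by the volume of undiluted sample plated. If you plated 10 µL, that is 100 CFU/mL, or 100 CFU per competition spot if you resuspended it in 1 mL. Pool the volumes of technical repeats, so three empty 10 µL drops give about 33 CFU/mL. Your legend could read, "Open symbols indicate replicates with no colonies, plotted at the detection limit (dashed line)." Avoid adding one to the calculated CFU values, which implies sensitivity you didn't have. For a competitive index, substitute the limit for the missing count and show the ratio as a bound.

For statistics, use log10 values from independent biological replicates. If only one or two are below detection, setting them to the limit and using Welch's t-test is a reasonable approximation. State the substitution and check that the conclusion holds at half the limit. With more zeros, substitution artificially shrinks the variance, so use a Mann-Whitney test with the zeros tied at the lowest rank, provided they share a limit. Be aware that three replicates per group can never reach p < 0.05 in an exact two-sided test, so you need at least four and preferably five or six. Censored (Tobit) regression is useful when limits differ or you need to account for experimental day, but it needs some measurable counts in each group.

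If a whole group is blank, skip its mean and error bars and report, for example, "below detection in all four replicates, a reduction of more than 10,000-fold," calculated from the control's geometric mean divided by the limit.

Next time, also spread 100 µL undiluted on a whole plate, which gives ten times the sensitivity of a 10 µL drop.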